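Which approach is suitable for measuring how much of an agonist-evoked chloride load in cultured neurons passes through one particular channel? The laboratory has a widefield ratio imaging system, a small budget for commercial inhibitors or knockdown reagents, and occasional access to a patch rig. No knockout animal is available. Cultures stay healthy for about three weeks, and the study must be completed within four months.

I'd use ratiometric chloride imaging with shRNA knockdown, cross-checked with an acute inhibitor. Most chloride channel blockers are too unselective to stand alone, although for GABA-A or glycine receptors, 10 µM gabazine or 1 µM strychnine is usually selective enough.

- In month one, establish SuperClomeleon imaging and calibrate with nigericin and tributyltin. Check the agonist's effect on pH with SNARF, since acidification reads as chloride.
- In month two, validate two lentiviral shRNAs against a non-targeting control, aiming for at least 70% protein loss. Transduce at DIV 4 to 7 and image at DIV 14 to 18. Choose a red marker, because GFP contaminates the sensor channels.
- In month three, compare control and knockdown, each with and without inhibitor, in 1 µM TTX across at least four preparations. Apply the inhibitor alone first, then measure initial loading rate and peak rise from the settled baseline. A selective inhibitor should do little after knockdown.
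- In month four, confirm the main result with gramicidin perforated patch measurements of the GABA reversal potential, leaving time for repeats. Check in current clamp whether block changes the resting or agonist-evoked voltage.

Report the fractional reduction as the channel-dependent load, since removing one route can depolarize cells and drive more chloride through the others, masking the channel's share. If the inhibitor alone raises the signal, repeat in about 8 mM external chloride (gluconate replacement), where real influx should disappear.

If virus is unaffordable, sparse transfection gives enough cells for imaging. If pH shifts dominate, MQAE is less pH-sensitive, though it is not ratiometric and is affected by swelling.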